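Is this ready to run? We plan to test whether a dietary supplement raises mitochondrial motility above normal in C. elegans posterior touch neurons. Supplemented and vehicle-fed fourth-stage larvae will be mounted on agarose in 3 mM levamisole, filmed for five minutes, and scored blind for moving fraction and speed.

Both arms get a second active compound just for imaging. Such additions can move the baseline, and needn't cancel between groups. In endothelial cells, a labelling antibody and an actin inhibitor together make secretory granules fuse with one another far more often, although either alone does little.

Your vehicle group would represent levamisole-treated transport, so you could misjudge both normal motility and the supplement's effect. An interaction is only a possibility, but the baseline shift is known. At 3 mM, levamisole roughly doubles the moving fraction relative to drug-free membrane restraint, even in the same device, while cutting anterograde speed by about a quarter.

Change the mounting first. Film both diets under a microfluidic membrane without drug, starting with about 15 larvae each. If you also keep levamisole groups, match their exposure and analyse them separately.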